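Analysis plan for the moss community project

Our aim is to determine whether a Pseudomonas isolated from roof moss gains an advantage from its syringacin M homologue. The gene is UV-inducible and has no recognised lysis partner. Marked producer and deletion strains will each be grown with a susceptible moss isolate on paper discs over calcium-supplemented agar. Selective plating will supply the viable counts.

UV alone could miss an advantage, because the induced protein may remain trapped in the producers. To release it, we will dry 16-hour mixed cultures off the agar for 4 hours at about 33% humidity. The unrinsed discs will then regrow on fresh medium at 28°C until hour 48.

The endpoint is log10(susceptible CFU with deletion strain / susceptible CFU with producer), calculated separately for dried and undried discs. Only dried, regrown cultures are expected to score above zero. Because evidence beyond syringacin M is lacking, we will check release by immunoblotting cell-free washes for tagged protein.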